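Two populations with very different expansion dates must, one would think, have different histories. Yet if their DNA differences show two peaks and the dating model permits only one expansion, it follows whichever peak dominates locally. A shared past yields conflicting dates, each with an acceptable fit. Any untested restriction can reshape an estimate in this way.

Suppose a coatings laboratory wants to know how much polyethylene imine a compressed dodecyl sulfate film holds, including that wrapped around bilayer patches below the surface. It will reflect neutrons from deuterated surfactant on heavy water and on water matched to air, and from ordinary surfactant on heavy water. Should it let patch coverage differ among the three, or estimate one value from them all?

One coverage is a restriction much like one expansion, with the polymer content standing in for the date. If one film has few patches, a common value will probably understate the load in the others, or distort the polymer layer directly under the surface, and may describe none of the samples.

The first approach is the safer one. Swapping isotopes is meant to change only visibility, but in these films a coverage near 40% in two versions can be undetectable with deuterated surfactant on heavy water. Why remains unproven. The laboratory should simulate each version from zero coverage upwards, share the surface monolayer's parameters, and fit the underlying surfactant and its polymer separately, allowing zero. If that clearly fits better than a common coverage, it should report a polymer load for each isotopic composition.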